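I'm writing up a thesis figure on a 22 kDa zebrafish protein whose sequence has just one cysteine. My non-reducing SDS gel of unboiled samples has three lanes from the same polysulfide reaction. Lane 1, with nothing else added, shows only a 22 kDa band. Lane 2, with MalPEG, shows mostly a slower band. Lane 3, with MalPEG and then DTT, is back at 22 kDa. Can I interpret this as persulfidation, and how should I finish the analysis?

A quick caption saying "exactly one sulfur was added" would claim too much, since longer sulfur chains shift and reverse in the same way. Apart from that, your reading is sound.

This pattern becomes ambiguous when polysulfide produces covalent dimers, which can break during labeling and masquerade as persulfidated monomers. Your lane 1 shows that the treated protein was already monomeric, so that concern does not apply. A lone cysteine also excludes a bridge within the chain. You can proceed normally.

1. Keep all three lanes in the figure, and leave the region around 44 kDa uncropped so that readers can see the starting state.
2. Subtract background and, in lane 2, divide the shifted intensity by the shifted plus unshifted intensity. This gives the approximate labeled fraction.
3. Repeat that calculation for lane 3 and subtract it from the lane 2 value. PEG on an ordinary thiol stays attached in DTT, while PEG attached through extra sulfur comes off. The difference estimates the reversibly labeled fraction. Treat it as approximate, because labeling may be incomplete and PEG can affect staining.
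4. Include the routine controls. Reduced protein that never saw polysulfide should gain PEG that DTT cannot remove, and a cysteine-free version should show no shift. Make sure MalPEG is in excess over any thiol reductant present during labeling.
5. If you want the sulfur count, submit treated protein for intact mass analysis with and without iodoacetamide. Compared with the reduced, unalkylated protein, a plain alkylated thiol gains 57 Da, a trapped persulfide gains 89 Da, and longer chains add further increments of 32 Da.

With the gel you already have, a suitable caption is: "Polysulfide-treated protein remained monomeric and formed a DTT-reversible MalPEG adduct, supporting a persulfide or longer sulfur chain at its sole cysteine."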